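A system can suffer more from losing a part than from losing the whole, because leftovers can do harm.

Take beta-spectrin, a cytoskeletal protein. In yeast binding assays, a fragment lacking its first domain barely recognises its partner. Cut away the next helix as well and binding becomes strong, probably because that helix hid the site.

Or take certain virus-infected mice. Depleting either of two T cell subsets lowers survival, yet depleting both can leave it near normal. Nobody knows why. In both cases, removing more restores function.

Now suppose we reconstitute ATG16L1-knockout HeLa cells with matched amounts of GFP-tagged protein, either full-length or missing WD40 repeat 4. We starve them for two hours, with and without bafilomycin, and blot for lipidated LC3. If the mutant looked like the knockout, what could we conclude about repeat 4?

Very little, since this too is a partial removal, which confounds what is lost with what lingers. Six repeats linger, like that helix or the surviving T cells, so we could credit repeat 4 with a job it doesn't have.

Deleting any one repeat can essentially abolish canonical lipidation. Losing repeat 2 can even prevent FIP200 binding at an intact site, perhaps through misfolding. Whole-domain removal is milder, though it can delay induction by hours and suppress basal turnover. Laboratories differ, so check: add that deletion, sample at 0, 1, 3, 6 and 12 hours, and measure long-lived protein breakdown without starvation. If it outperforms the repeat mutant, suspect the remnant.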